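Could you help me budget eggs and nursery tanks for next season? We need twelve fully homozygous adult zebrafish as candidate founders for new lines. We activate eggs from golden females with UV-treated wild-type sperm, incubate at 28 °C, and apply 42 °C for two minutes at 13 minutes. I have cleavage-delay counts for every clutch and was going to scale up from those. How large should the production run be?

Move your default start to 18 minutes, and measure survival there before sizing the run. Cleavage delay signals genome doubling, but you can lose around two thirds of cleanly stalled embryos to death or deformity within a day. Their prospects depend on the stage you heat. Your present shock hits converging pronuclei, which is a sensitive stage. The other conventional time, 22 minutes, hits sensitive early mitosis. Embryos cope best during the roughly two-minute interval after fusion and before prophase.

1. Find that interval in your facility, where it may be shifted a couple of minutes. Fertilize in vitro at 28 °C, fix untreated embryos every two minutes between 10 and 30 minutes, and label DNA, α-tubulin and γ-tubulin.
2. Divide several clutches among starts two minutes apart around the end of fusion, adding 13 and 22 for reference. Keep your heat dose, and transfer in mesh-bottomed tubes for crisp timing.
3. At 35–45 and 50–60 minutes, pick embryos trailing controls by one division, whether they paused at one cell or two. Remove any with uneven cleavage or acellular patches.
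4. Count normal embryos at one day and inflated swim bladders at five to seven days.
5. Verify 50 chromosomes in sample spreads, and exclude darkly pigmented larvae, which carry the father's marker.
6. Raise the swimming larvae and count adults.

Now multiply four fractions: clean stalls per treated egg, normal embryos per stall, inflated larvae per normal embryo, and adults per inflated larva. Divide twelve by that product to get the egg requirement, and add a margin for poor clutches. Allocate tanks from the expected larval count.

Provisionally, expect only about a quarter of the larvae you raise to mature. Evidence for healthier larvae at 18 minutes is limited, and gains in yield per egg or adult survival are unproven, so base the final budget on your pilot.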